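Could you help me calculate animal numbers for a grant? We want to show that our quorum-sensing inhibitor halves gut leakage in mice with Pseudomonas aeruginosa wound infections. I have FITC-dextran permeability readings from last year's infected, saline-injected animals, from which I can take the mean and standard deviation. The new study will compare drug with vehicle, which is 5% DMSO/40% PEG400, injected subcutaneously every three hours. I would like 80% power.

Settle the vehicle before calculating, because your old animals may not represent your new controls. PEG400 at 40% stops P. aeruginosa growing. Injected frequently with 5% DMSO, even away from the wound, it can lower organ counts and inflammation and may remove about half the leakage. That estimate rests on one model. If your detectable difference halves at unchanged variance, you need four times the mice, and a matched control cannot restore the difference.

First, reformulate in 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin. Check pH and tonicity, sterile-filter, and confirm drug concentration and stability. Check for slowed bacterial growth against plain medium with equal nutrients. Then pilot it against equal-volume saline in infected mice on your three-hour schedule, accepting it only if permeability shifts little relative to the expected benefit.

Now calculate mice per group as approximately 16 × (SD/difference)², for 80% power at two-sided 5% significance. Take the SD from the pilot's vehicle group and the difference as half its mean. Budget for saline, vehicle and drug groups.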